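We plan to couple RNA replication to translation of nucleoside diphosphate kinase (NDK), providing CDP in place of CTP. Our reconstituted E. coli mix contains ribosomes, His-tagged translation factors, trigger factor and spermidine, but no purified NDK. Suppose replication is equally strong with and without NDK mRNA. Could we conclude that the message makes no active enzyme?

Your comparison withholds something that the source of your reagents also makes. Whenever other ingredients bring in the missing item, the control is already treated, and adding more achieves little. Bacterial iron assays suffer this way: a protein digest in the medium can deliver iron, hiding the benefit of a test carrier.

Your components come from cells containing NDK, and a 0.1% impurity in a micromolar protein gives nanomolar enzyme. Both tubes could therefore make CTP, and you might reject a perfectly good message.

Trigger factor is a particular offender, since it can retain high NDK activity even after stringent repurification. Translation doesn't need this chaperone, so leave it out. Pass the other tagged proteins through two stringent affinity columns, and wash the ribosomes twice with 0.33 M KCl and 1% Triton X-100, removing the wash buffer afterwards. Expect lower translation yield. Assay the assembled mix against a blank and NDK standards, and repeat your comparison once background is low.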